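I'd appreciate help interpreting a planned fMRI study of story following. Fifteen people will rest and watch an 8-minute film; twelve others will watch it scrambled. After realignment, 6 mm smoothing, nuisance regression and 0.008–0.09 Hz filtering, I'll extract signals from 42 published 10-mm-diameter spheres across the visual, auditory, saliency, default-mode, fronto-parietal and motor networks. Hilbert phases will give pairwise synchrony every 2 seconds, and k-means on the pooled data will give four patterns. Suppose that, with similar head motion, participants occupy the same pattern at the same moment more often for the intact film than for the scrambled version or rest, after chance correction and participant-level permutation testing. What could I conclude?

Phase synchrony describes which regions' slow BOLD fluctuations are aligned at each moment, and pooled k-means reduces those arrangements to four labels shared across conditions. Different people's spontaneous fluctuations have no common clock, so above-chance agreement at the same moment points to something in the stimulus setting the timing.

Could your choice of 42 spheres create the effect? Other regions would probably change the patterns' appearance and the effect size. However, your spheres were defined independently, span six major networks and are identical across conditions. They could miss dynamics elsewhere, but they cannot manufacture shared timing during the intact film. Their coverage would matter mainly for a claim about the entire brain, which your question doesn't require.

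You could conclude that the intact film brings connectivity patterns across these networks into step between viewers more than scrambled footage or rest does. Rest shows what happens without a shared stimulus. The scrambled condition, assuming everyone sees the same sequence, shows that shared audiovisual input without the original order produces less alignment. Similar motion and participant-level permutation testing support that reading, with the intact versus rest comparison paired and the scrambled comparison made between groups.

This is good evidence that the film's coherent temporal structure organizes shared network dynamics, as expected if viewers are following the story. Given your filter, describe it as alignment over roughly ten seconds and longer.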